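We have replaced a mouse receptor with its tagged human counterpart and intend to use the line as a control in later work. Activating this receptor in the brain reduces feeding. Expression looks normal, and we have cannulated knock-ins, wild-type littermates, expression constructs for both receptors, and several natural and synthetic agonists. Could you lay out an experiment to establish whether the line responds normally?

Your most important choice is the dose. Customary doses are meant to give strong effects, so a less sensitive receptor can look normal even with its natural ligand.

1. Select an agonist that mice themselves produce, since other ligands may not reveal the defect.

2. Obtain concentration-response curves for both receptors in cells at matched expression, ideally by measuring G protein activation directly. Include an untagged human receptor, because the tag could affect function.

3. In wild types, use three- to fivefold steps to locate the smallest reliably effective dose. If response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a k-fold potency loss shows best at √k times the wild-type ED50. For a ninefold loss, the model gives 75% versus 25% of maximum there, but about 99% versus 94% at fifty times that dose.

4. Assign vehicle, the low dose and five times more of the same agonist. The higher dose is a positive control that distinguishes lost potency from lost responsiveness. For intracerebroventricular α-MSH at MC4R, begin with 2 µL of 20 and 100 pmol/µL. The resulting 40 pmol can expose a deficit that 200 pmol hides, let alone a nanomole. These amounts are provisional, and every other receptor needs its own titration.

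5. Inject two hours before darkness, record intake for five hours, and normalize to individual baselines. Test the genotype-by-dose interaction instead of comparing separate significance tests.

6. Interpret the doses together. A shortfall at only the low dose indicates reduced sensitivity. Knock-in failure at both calls for a potent synthetic agonist and trafficking checks. Raise the low dose if littermates do not respond, and lower it if both genotypes respond maximally throughout.

7. Follow body weight from weaning, because early excess gain can signal a defect despite normal expression.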